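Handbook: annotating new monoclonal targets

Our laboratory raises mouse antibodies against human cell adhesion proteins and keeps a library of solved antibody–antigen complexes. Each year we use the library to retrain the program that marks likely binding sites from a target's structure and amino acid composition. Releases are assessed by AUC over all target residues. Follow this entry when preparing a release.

1. Split folds by homology and down-weight redundant sequences, so that relatives neither leak into tests nor dominate counts.

2. Call residues within 4 Å of antibody epitope, and use all others as background, with no accessibility filter. This choice matters most. Our metric rewards the compositional contrast between surface and core, and exposure terms do not fully recover it after filtering.

3. Calculate log[p_epitope(a)/p_background(a)] for each amino acid in the training folds, adding pseudocounts to stabilise rare types.

4. Sum these values within Cα radius k, weighted by 1 − 0.8d/k at distance d, to describe whole regions. Search 4–28 Å, expecting a wide optimum.

5. Tune α in (1 − α) × sum + α × exposure, using the negated neighbour count in the side-chain-facing half-sphere. It complements the sum, but expect only about 0.01 more AUC.

6. Take all geometry from the antibody-free biological assembly, because partner subunits cover surface. Exclude other known epitopes from test negatives, because they are real sites.

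7. Average per-antigen AUCs within families, so that large families cannot decide a release.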